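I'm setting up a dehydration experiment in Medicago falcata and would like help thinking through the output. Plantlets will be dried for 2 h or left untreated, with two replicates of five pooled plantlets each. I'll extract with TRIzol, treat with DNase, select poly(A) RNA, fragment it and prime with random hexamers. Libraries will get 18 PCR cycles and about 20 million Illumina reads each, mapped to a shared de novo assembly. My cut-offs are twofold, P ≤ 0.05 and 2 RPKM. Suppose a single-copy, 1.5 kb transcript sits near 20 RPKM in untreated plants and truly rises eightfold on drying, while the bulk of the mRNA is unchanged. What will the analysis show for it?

Let's follow the transcript. The plantlet loses water, the message accumulates, and at two hours it stands eightfold higher. Freezing or homogenising in TRIzol fixes that state. Meanwhile, controls left on the bench would begin drying too, but they would need to rise over fourfold to push our ratio below the cut-off. That is unlikely during a prompt harvest lasting a minute or two.

Once extracted, our molecule faces 18 PCR cycles and mapping. Both can favour some sequences, but this sequence is the same in both conditions and maps to the same assembly, so those biases largely cancel. A single-copy gene also leaves little mapping ambiguity. Heavy duplication from very low input would add noise, though hardly enough to hide eightfold induction. Normalisation would mislead us if the whole mRNA pool shifted, but here the bulk is unchanged.

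Now we count. Multiplying 20 RPKM by 1.5 kb and 20 million reads gives roughly 600 reads per control library and 4,800 after drying, somewhat fewer allowing for unmapped reads.

We should see the transcript called upregulated, from about 20 to about 160 RPKM, with a log2 fold change near 3. With a count-based test and ordinary variation between pools, it should comfortably pass all three cut-offs.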